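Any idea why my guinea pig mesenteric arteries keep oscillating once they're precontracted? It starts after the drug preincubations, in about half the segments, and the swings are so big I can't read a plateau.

This sounds like vasomotion, which is common in healthy mesenteric arteries. Calcium release and membrane potential become synchronized across the muscle cells, especially at intermediate tone. Given the timing, my first suspect is a preincubation drug. Potassium channel blockers such as TEA can provoke rhythmic activity, and NO synthase or cyclooxygenase inhibitors can also change it.

The quickest check is to sort your existing traces by treatment, precontraction level and channel. If oscillations follow one drug, use its lowest effective concentration and retitrate the constrictor after preincubation. If vehicle segments oscillate too, the constrictor or level of tone is the likelier cause. If they follow particular chambers, check for 37°C, pH 7.4 and steady, gentle gassing, and replace the buffer before long incubations.

Next time, titrate each segment to about 70 to 80% of its maximum, keeping tone matched between groups. If you use phenylephrine or noradrenaline, try U46619 in neighboring segments, starting around 10 nM and increasing stepwise, as it often holds a steadier plateau. Allow 10 to 15 minutes to settle, and use the same constrictor for every group in the final comparison.

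If that fails, precontracting with 30 to 40 mM potassium, substituted for sodium, usually stops the swings. However, it largely removes relaxation through hyperpolarization, so it suits NO studies but not EDH or potassium channel work. Avoid suppressing the rhythm with nifedipine or gap junction blockers, since they alter the responses you are measuring.

Your existing recordings may well be usable. Take the mean tension over a fixed window covering several complete cycles, perhaps one to two minutes, both before the first dose and at each concentration. Apply the same method to every segment, and report how many oscillated in each group. Discarding half could bias your results and hide a real drug effect.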